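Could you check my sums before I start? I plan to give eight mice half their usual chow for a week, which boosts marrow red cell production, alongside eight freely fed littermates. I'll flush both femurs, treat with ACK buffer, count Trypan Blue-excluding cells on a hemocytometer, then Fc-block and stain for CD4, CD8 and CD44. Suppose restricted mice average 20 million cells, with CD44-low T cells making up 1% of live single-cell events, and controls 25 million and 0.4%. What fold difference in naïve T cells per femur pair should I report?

The calculation multiplies total recovered cells by the fraction of interest. Restricted mice give 20 million × 1% = 200,000 cells, and controls give 25 million × 0.4% = 100,000. This holds if the hemocytometer and cytometer describe the same population, so the cells need following through each step.

Flushing leaves some marrow in the bone ends and along the inner surface. That lowers absolute recovery, but with consistent technique there is little reason for naïve T cells to be left behind twice as often in one group. Brief ACK treatment spares lymphocytes, and nonselective losses during staining do not alter their percentage.

The extra red cell production deserves a closer look, because ACK removes mature red cells but spares nucleated erythroblasts and some reticulocytes. Erythroblasts enter both the count and the live single-cell gate, raising the total and diluting the T cell percentage by the same factor, so they cancel. A mismatch arises only if residual enucleated cells are counted by eye but excluded by the scatter gate. To erase the difference, these would have to make up about half of the restricted count and almost none of the control count. That is unlikely after effective lysis, especially when the pellet is pale and only leukocyte-sized cells are counted.

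At the final gate, some marrow dendritic cells and progenitors express CD4 or CD8, but they generally carry more CD44 than naïve T cells. CD44-low lymphocytes are therefore a reasonable naïve population here.

The figure to report is a 2-fold increase, about 200,000 versus 100,000 naïve-phenotype (CD44-low) T cells recovered per femur pair. The 2.5-fold figure describes frequency only. With the real data, each mouse's count should be multiplied by its own percentage before averaging.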